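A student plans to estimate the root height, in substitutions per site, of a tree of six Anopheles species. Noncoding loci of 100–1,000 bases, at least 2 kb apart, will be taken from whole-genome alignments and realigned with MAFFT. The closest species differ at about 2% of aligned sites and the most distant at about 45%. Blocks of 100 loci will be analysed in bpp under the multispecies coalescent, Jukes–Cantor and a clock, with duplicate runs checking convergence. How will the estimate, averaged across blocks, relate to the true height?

The root height depends on converting observed differences into substitutions, including those hidden by repeated changes at one site. Jukes–Cantor makes that conversion assuming equal base frequencies, equal substitution types and one rate for all sites. Noncoding Anopheles DNA mixes constrained and freely evolving sites and has unequal substitution rates, so it hides more changes than the model allows.

For the closest species this hardly matters, since 2% observed difference corrects to about 0.02 under any reasonable model. That success does not carry over to the root. At 45%, Jukes–Cantor gives about 0.69 substitutions per site between the most distant species, or 0.34 from root to tip. As rough illustrations, gamma rate variation with a shape of 2 gives a height of 0.44, and a shape of 1 gives 0.56. Ancestral polymorphism puts the species split somewhat below each figure. The same misspecification could disturb the topology, but under an approximate clock it mostly compresses deep distances while preserving their order, so a wrong tree is the lesser concern.

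The sampled loci also differ from noncoding DNA at large. At this depth, the fastest segments often fail to align and are excluded, while MAFFT can match nonhomologous bases by chance. Alignment errors can act in either direction, but selection for alignability lowers the height relative to the genome as a whole.

Averaging cannot cancel these errors, because every block shares them. Duplicate runs will simply converge on the same biased value, probably with narrow intervals.

The estimate will therefore be too low, plausibly by roughly 20–40%, with the exact shortfall depending on rate variation, while the shallowest splits will be little affected. The student should rerun some blocks under GTR with gamma rates in a version of bpp that supports it, and report the height as applying to alignable noncoding sequence.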